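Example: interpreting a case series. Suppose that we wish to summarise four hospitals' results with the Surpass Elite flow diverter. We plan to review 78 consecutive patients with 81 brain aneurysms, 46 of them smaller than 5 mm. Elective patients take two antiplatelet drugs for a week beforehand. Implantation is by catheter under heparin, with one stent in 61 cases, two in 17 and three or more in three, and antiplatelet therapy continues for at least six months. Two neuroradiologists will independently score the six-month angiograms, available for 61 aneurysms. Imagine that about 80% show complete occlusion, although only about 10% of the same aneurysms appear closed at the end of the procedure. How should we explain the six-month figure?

A flow diverter slows blood entering an aneurysm without immediately sealing it. The sac then thromboses, while tissue grows across the mesh at the neck over weeks to months. The two angiograms therefore sample different stages of healing.

Overlapping stents add metal coverage and could conceal weak performance by a single device, but the counts limit this effect. About 49 of the 61 imaged aneurysms are occluded, and only 20 cases received multiple stents. Even if all 20 were imaged and occluded, single devices would account for 29 of the remaining 41, or about 71%.

Missing follow-up could also flatter the result. If none of the 20 unimaged aneurysms had closed, overall occlusion would be about 60%, and if all had closed, about 85%. The exact rate is uncertain, but a large rise survives either extreme.

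The drugs and materials might also alter what appears closed. Heparin and antiplatelet drugs restrain clotting in the sac as well as on the stent, which may lower immediate occlusion, but continued antiplatelet treatment would, if anything, delay later closure. Catheter-induced spasm and sluggish contrast entry can mimic closure during the procedure, yet these transient effects cannot explain the later gain. The metal surface supports tissue growth, which is part of the treatment, and its fine wires are unlikely to hide filling in dozens of sacs on subtraction angiography.

The six-month figure is best explained by real, progressive occlusion through thrombosis and endothelial coverage of the neck, with low immediate closure being expected. It should be reported as about 80% of imaged aneurysms in a series dominated by small lesions, which tend to close more readily, so the same rate should not be assumed for large aneurysms.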